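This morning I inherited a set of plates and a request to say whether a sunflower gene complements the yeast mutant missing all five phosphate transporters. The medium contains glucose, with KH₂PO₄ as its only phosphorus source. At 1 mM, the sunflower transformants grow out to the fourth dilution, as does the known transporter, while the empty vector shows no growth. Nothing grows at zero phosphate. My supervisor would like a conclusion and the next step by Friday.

I should report complementation from these plates as they stand. Phosphate-only medium can mislead when a candidate fails to grow, because a weak transporter may not cover the cell's full needs. That would call for matched plates with 1 mM glycerol-3-phosphate to support basal growth. Here the sunflower gene already rescues clearly on phosphate alone, and the controls behave properly, so the supplement would not change my answer. I will write up the result and propose radiolabeled phosphate uptake for direct proof, leaving its function in the plant as an open question.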